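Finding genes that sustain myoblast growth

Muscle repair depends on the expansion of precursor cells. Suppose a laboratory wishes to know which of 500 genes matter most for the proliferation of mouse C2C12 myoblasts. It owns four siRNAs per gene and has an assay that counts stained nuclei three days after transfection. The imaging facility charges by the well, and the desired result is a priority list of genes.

Giving every siRNA its own well would cost 4,000 wells in duplicate. Pooling by gene costs 1,000, and can yield a list at least as reproducible as averaging the separate wells. A likely explanation is that the four sequences share their intended target while their individual off-target effects are diluted.

Combine equal amounts to a total of 20 nM, or whatever dose suits a single siRNA, and carry out two independent transfections. Convert counts to y = log2(count + 1). Provided most genes have little effect, standardize against each plate's library wells with z = (y − median)/(1.4826 × median absolute deviation). Order genes by mean z.

Put the savings into fresh sequences against the leading genes, in individual wells. Sequence-specific bias is the main error, and it survives any number of repeats.

Experience with pools is mixed and may not transfer to myoblasts. Try both layouts on a subset with equal replication, correlate each with averaged siRNAs from a second supplier, and bootstrap the difference over genes. Prefer singles only if their advantage is clear.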